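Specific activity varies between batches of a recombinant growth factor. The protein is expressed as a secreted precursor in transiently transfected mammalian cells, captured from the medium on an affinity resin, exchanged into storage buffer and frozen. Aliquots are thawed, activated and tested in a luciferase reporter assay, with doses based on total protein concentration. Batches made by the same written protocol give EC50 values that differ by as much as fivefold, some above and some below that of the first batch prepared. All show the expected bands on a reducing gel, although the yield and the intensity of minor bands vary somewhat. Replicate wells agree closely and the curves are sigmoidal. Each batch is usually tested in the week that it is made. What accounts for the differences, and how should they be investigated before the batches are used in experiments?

The likeliest explanation is that the batches contain different amounts of activatable growth factor per unit of total protein. However, each was tested in a different week, so batch differences are confounded with variation in activation and in the assay, which should be excluded first.

Thaw all batches together, activate two aliquots of each independently, and run full curves alongside one mature standard. Repeat on two more days. If the EC50 values converge, the problem was weekly variation, and cell passage, seeding density and serum lot need tighter control. If duplicate activations disagree, standardize that step, checking pH or protease ratio, time and temperature. If the ranking persists, consider these causes in order:

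1. Precursor processing varies, because high expression can saturate cellular convertases. Quantify precursor and mature bands at equal loading, since the expected bands can be present in very different proportions. Furin coexpression or less expression plasmid usually helps for furin substrates.
2. Total protein overstates the product, especially in low-yield batches where contaminants contribute more. Measure the mature band against a standard and add a polishing step.
3. Some protein is aggregated or incorrectly disulfide bonded, which a reducing gel conceals. Run a nonreducing gel and size exclusion chromatography, and retain only the correctly assembled peak.
4. Protein is lost during storage or dilution. Compare fresh and frozen material, measure concentration after thawing and spinning, and dilute in low-binding tubes with 0.1% BSA.

Replotting the curves against mature protein content is particularly informative, because convergence points to processing or purity. If differences remain, use a neutralizing antibody and a mock preparation to check for copurifying activity.

Before experiments begin, set aside one good batch as a reference in single-use aliquots, and assign every batch a relative potency on the same plate. Accept those with parallel curves, similar maxima and potency within about twofold, and dose by activity. Ideally, use one batch or pool for an entire study.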